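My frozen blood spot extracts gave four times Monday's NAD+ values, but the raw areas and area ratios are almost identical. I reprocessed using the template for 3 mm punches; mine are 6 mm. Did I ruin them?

No, you haven't ruined them. This is a calculation error, and the matching raw areas and area ratios indicate that the extracts held up well in the freezer.

A 6 mm punch has twice the diameter of a 3 mm punch, so it has four times the area and holds about four times as much blood, roughly 12 µL compared with 3 µL. The template divided the NAD+ from your larger punch by the smaller blood volume, which gives exactly the fourfold increase you saw.

Reprocess the existing data with the 6 mm template, or save a copy of this one and enter the blood volume your method assigns to a 6 mm punch. Dividing by four gives the same answer if punch size is the only difference, but check that the extraction volume, internal standard amount and dilution factor also match what you did. There is no need to reinject or extract again.

The corrected values should agree with Monday's within your usual precision, typically about 15%. If a gap remains, compare the calibration levels and weighting in the two processing methods. Mark the incorrect export as superseded, and put the punch size in each template's name so that the right one is obvious next time.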